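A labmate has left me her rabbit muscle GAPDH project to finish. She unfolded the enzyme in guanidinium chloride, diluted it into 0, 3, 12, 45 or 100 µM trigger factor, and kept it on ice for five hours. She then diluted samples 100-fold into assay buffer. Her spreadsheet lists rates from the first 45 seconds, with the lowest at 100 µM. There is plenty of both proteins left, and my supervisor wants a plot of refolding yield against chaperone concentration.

Those 45 seconds mainly tell me how much enzyme was already active. Subunits held by trigger factor can be almost native but must still assemble, and rebinding in the cuvette slows that step. My top sample carries over 1 µM chaperone, enough to bind roughly three quarters of the monomers if Kd is 0.3 µM. Early slopes will therefore undercount most where chaperone is highest. Above all, I need new traces that run well beyond the lag, which could exceed ten minutes.

I will pilot the 100 µM sample, reading every 10 to 15 seconds for 30 to 60 minutes. That duration is only a starting guess, so I will continue until the slope stops rising.

Next I will run the series, a blank and a native control, keeping enzyme amount and dilution identical. Substrate must outlast the lag, and readings must start immediately to catch the fast samples.

Using a sliding window wide enough to smooth the noise, I will find and fit each trace's own steepest sustained linear segment. Percent yield is then 100 × (steepest sample slope − blank slope)/(steepest native slope − blank slope).

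I will list the lag separately, as the time where the fitted line meets the starting absorbance. Any trace still accelerating at the end needs a longer run. If substrate depletion or product buildup intervenes, its yield is a lower bound.

If assembly causes the lag, more chaperone should lengthen it, and more enzyme at a fixed chaperone ratio should shorten it. Activation should also be much quicker than the hour or more needed for refolding from denaturant. Otherwise, I may be counting new folding in the cuvette. Protease resistance can test whether the bound subunits are nearly native.

My legend will say that yield includes assembly-competent subunits. I will report any remaining drop at 100 µM, since the lag may not explain the entire decline.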